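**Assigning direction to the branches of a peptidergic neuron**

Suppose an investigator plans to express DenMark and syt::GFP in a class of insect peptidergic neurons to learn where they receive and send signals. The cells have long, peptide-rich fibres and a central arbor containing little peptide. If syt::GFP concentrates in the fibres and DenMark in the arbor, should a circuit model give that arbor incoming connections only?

Such images arise when tagged proteins accumulate in some parts of a cell more than others. They record reporter distribution, from which synapses are inferred. In larval Drosophila CCAP neurons, the inference fails for the thoracic and abdominal midline arbors, which make clear-vesicle outputs despite strong DenMark and little or no syt::GFP. The lateral fibres label brightly and agree with electron microscopy, so success in one branch cannot validate a negative in another. The mismatch need not extend to the finest DenMark-only tips or to other cell classes, and each new case calls for its own check.

Begin by crossing the driver separately to nsyb::GFP and syt::GFP. Stain the progeny for GFP and peptide under identical conditions. Within each animal, compare the central arbor with a peptide-rich fibre. Peptide-free stretches labeled by nsyb::GFP but missed by syt::GFP identify a candidate output site.

Fluorescence cannot finish the assignment. Primary neurites also carry peptide-free nsyb::GFP, thought to reflect vesicles travelling to terminals. Moreover, nsyb::GFP labeling of CCAP midline arbors is weak and incomplete, so an arbor blank for both reporters is scored as having undetected output.

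Confirm candidates by immunogold electron microscopy. The criterion is a cluster of clear vesicles or a dense bar opposite a postsynaptic thickening, and no T-bar is needed. Where the peptide antibody fails in this preparation, express CAPA peptide and detect it with anti-PRXamide at 1:1000, provided native CAPA projections can be distinguished. Because peptide labeling identifies few profiles in a peptide-poor arbor, it establishes the existence of outputs without giving their number. When electron microscopy is impractical, try an active-zone reporter first, validating it in the cells concerned.

With only the two markers originally planned, the investigator should give the central arbor its inputs and enter its output in the model as unresolved.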